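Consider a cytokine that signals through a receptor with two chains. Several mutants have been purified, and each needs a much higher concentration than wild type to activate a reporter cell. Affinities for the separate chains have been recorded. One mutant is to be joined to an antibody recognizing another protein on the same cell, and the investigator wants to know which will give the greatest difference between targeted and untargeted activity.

Choose a mutant that binds intact, complete-receptor cells poorly but can still signal at high concentration. A simplified model shows why.

Let capture have dissociation constant K, and let captured cytokine recruit the second chain with efficiency e. At concentration C, occupancy is approximately C / (C + K), so signal is proportional to eC / (C + K). At low doses this becomes eC / K. Raising K and lowering e thus weaken the response indistinguishably.

An antibody increases the local value of C. When K is large, this fills otherwise empty receptors. When K is normal and e is small, the cytokine already attaches well, and anchoring leaves the faulty step unrepaired. In IL-12, these cases probably correspond to p40 and p35 defects, respectively.

Cell binding separates them because it reports occupancy with both chains present. Titrate tagged, antibody-free mutants against wild type, subtract receptor-negative background, and keep the poor binders that retain signaling.

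The model is inferred from few designs and does not predict the size of rescue. Measure that as EC50(control fusion) / EC50(targeted fusion).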